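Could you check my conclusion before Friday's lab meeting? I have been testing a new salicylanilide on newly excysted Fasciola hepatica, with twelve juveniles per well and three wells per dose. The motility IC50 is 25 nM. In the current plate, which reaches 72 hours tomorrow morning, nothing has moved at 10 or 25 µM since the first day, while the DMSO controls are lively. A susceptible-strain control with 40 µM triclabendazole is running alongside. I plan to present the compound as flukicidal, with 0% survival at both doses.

Stain tomorrow's plate for viability before you claim any killing. Salicylanilides can stop juveniles moving, possibly by draining their ATP, while leaving them alive for days. That can hold even at your top dose, a thousand times the IC50. The error could be as large as reporting no survivors when most are alive, and filming them again would not reveal it.

Here is the plan for the morning.

1. Take the final motility reading and compare it with the 72-hour DMSO wells. Control activity can climb as juveniles age, so yesterday's baseline will not do.
2. Immediately give the same parasites three washes in phosphate-buffered saline at 37°C.
3. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL. Keep the plate dark at 37°C for 20 minutes.
4. Photograph the green and red channels. Green reflects active enzymes within intact membranes, while red reflects membrane damage.
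5. Inspect the controls first. Your DMSO juveniles should be green and your triclabendazole juveniles red. If they are not, resolve that before interpreting the rest.
6. Score green without red as viable and red without green as dead. Keep a separate tally of anything unclear.
7. For each dose, work out 100 × viable juveniles / juveniles examined, and show the counts from all three wells apart from the movement data.

On Friday, label 25 nM as the IC50 for motility inhibition. Use "flukicidal" only for doses where staining confirms death, and describe still, green flukes as "immobilised but viable at 72 hours". Whether they can recover is a further question, which needs washout and continued culture.

If the dyes are unavailable, give the number moving and write "survival not determined". There is too little evidence from related compounds to borrow a survival figure for yours.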